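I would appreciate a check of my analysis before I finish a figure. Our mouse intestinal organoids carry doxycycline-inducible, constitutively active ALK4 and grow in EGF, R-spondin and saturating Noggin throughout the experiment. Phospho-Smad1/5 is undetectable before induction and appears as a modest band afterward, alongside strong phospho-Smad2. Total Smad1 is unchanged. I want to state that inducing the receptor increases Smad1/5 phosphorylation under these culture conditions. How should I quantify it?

The saturating Noggin is the detail that settles this. It neutralizes the BMP ligands that would supply a baseline, and your blank uninduced lane agrees with that.

An abundant activated receptor becomes hard to interpret when a related receptor is already generating the readout. It can then draw away a shared type II receptor and remove more signal than it contributes. Your organoids have no detectable BMP signal to remove, so the ordinary comparison is appropriate, and you do not need to supply extra type II receptor.

Collect induced and uninduced samples from independent cultures at the same time after feeding. Include parental organoids given doxycycline to control for the drug, and a BMP-treated sample without Noggin to identify the band. Expose within the linear range, subtract background, and normalize phospho-Smad1/5 to total Smad1. Plot the normalized values for each culture, since a fold change over an undetectable baseline is meaningless. If the band reproduces and is absent from the parental control, your statement stands as written.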